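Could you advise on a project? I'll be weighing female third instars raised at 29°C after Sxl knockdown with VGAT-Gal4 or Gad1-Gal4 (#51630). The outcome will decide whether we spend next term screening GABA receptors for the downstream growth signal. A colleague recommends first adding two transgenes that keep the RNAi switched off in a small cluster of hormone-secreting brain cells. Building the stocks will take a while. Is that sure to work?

Without that step, both drivers will give lighter females, and you could launch the screen on a false premise. Their patterns differ, each is only partly GABA-positive, and VGAT-Gal4 alone covers the insulin-producing cells (IPCs), where Sxl promotes female growth.

Yes, the transgenes, Ilp2-lexA::VP16 and lexAOP-Gal80, work for protecting IPCs from Ilp2-Gal4 knockdown. Rescue with VGAT-Gal4 is not assured, because that driver probably acts partly through IPCs but might act through brain neurons it shares with Gad1-Gal4.

Start with Ilp2-Gal4 knockdown, with and without protection, whatever your insulin assays say. Next, carry the protection over to VGAT-Gal4, allowing time to make a recombinant. Compare females with matched controls lacking the RNAi or the LexA. Stain for Sxl, as protection can be incomplete in roughly one larva in five.

Recovered mass implicates IPCs in the VGAT-Gal4 effect. Any deficit left despite verified protection means mapping that driver's remaining cells. Report the other result as a requirement in Gad1-Gal4-expressing cells, and commit to the receptor screen once you have pinned the effect on GABA-positive neurons.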